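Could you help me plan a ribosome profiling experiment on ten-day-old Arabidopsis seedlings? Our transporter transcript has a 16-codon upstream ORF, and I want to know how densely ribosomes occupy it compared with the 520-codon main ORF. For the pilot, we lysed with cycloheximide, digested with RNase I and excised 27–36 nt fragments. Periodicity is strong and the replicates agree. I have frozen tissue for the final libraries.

Ribosomes leave two sizes of footprint: about 28–36 nt with an occupied A-site and about 21–25 nt with a vacant one, even in cycloheximide. Short footprints can be enriched at starts, early codons and stops, which describes your entire uORF. Your pilot therefore probably underestimates its relative occupancy, though perhaps only slightly. Periodicity and replicate agreement cannot reveal this loss.

1. Most importantly, excise 20–38 nt for the final libraries.
2. Define both size classes from read ends around stop codons, and confirm that the short reads are periodic.
3. Calculate short, long and combined reads per codon in each ORF, and report the combined uORF-to-main-ORF ratio. It equals the long-only ratio × (long fraction on the main ORF ÷ long fraction on the uORF).
4. Digest mildly enough to keep disomes, which gather at many conserved uORF stops, and analyze their 50–75 nt fragments separately.

Short reads are usually a minority. Their positional pattern rests mainly on one lab's work, with mixed results elsewhere, so compare your long-only and combined ratios to see whether it matters here.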